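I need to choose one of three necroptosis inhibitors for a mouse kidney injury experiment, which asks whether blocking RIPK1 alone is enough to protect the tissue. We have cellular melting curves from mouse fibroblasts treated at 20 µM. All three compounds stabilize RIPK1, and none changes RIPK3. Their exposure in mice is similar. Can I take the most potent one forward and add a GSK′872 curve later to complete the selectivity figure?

Hold off on choosing, because any of the three could also inhibit RIPK3, and you would then credit RIPK1 alone for protection by a dual inhibitor. Adding GSK′872 is unlikely to help. It is an established RIPK3 binder that gives the same unchanged cellular curve as your candidates.

Base the selection on recombinant mouse kinase domains. Run SYPRO Orange melts of RIPK1 and RIPK3 with each compound in threefold steps down from 30 µM, using Nec-1s and 30 µM GSK′872 as the respective controls. Follow with four-hour ADP-detection assays containing 10 µM ATP and either 200 nM RIPK1 or 10 nM RIPK3. Set full RIPK3 inhibition with 1 µM GSK′872.

Advance a potent RIPK1 inhibitor that neither shifts nor inhibits RIPK3 in runs where GSK′872 does both. If all three act on RIPK3 at concentrations you expect in the animals, you need another compound for this question. Your fibroblast data remain useful evidence of cellular RIPK1 engagement. Kidney phospho-RIPK3 cannot substitute for these tests, since upstream RIPK1 inhibition can lower it too.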